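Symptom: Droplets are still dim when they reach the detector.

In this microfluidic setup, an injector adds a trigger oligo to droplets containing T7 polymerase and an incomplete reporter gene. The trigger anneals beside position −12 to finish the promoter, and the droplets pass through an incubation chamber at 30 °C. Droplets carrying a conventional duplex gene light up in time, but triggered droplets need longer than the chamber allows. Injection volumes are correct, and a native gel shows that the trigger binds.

Check which strand the trigger completes. If it is the non-template strand, a roughly doubled response time is expected from the resulting nick. Extra trigger or reannealing will not cure this, because the correctly assembled promoter is itself slow.

Rebuild the gene with an uninterrupted non-template strand, and have the trigger supply the template bases upstream of −12. A nick on that side allows nearly intact performance. The size of the gain in droplets is uncertain, so compare early signal slopes for both versions and the duplex gene before altering the chip.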